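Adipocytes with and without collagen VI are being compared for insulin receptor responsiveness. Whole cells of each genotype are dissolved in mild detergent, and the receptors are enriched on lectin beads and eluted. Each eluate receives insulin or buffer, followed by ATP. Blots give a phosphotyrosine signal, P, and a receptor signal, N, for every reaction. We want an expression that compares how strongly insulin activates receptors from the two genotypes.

Let f be the fraction of receptors that insulin can reach, and a the induced phosphorylation per reachable receptor. The induced signal is a × f × N, so buffer-subtracted P/N equals a × f.

In intact cells, f is the surface fraction, which matrix loss can alter and which would need measuring. Here insulin was added after solubilization, making formerly internal and surface receptors equally accessible. Thus f cancels between genotypes. Calculate P/N, subtract the buffer value, and divide knockout by wild type within each experiment, as usual.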